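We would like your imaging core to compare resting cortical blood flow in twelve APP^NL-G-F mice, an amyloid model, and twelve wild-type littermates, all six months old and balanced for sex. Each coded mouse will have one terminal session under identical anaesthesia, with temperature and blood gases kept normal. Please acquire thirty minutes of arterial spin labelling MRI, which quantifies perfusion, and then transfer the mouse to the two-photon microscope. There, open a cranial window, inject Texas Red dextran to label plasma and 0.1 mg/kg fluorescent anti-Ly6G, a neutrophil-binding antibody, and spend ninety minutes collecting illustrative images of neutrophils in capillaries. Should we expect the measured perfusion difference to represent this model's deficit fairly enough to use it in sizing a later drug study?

Anti-Ly6G catches my attention first, because it does more than label neutrophils. It can interfere with their adhesion and, at higher doses, deplete them. Neutrophils plugging capillaries can contribute to low flow in amyloid mice, though results differ between labs on whether anti-Ly6G raises that flow. So could the antibody shrink the very deficit being measured? Only if it were present during the measurement. Here the MRI finishes before the injection, and each mouse has one terminal session, so nothing carries over. Even if this low dose released some stalls, it would affect only pictures intended as illustrations.

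Do the window and dextran matter? A craniotomy can cool and inflame the cortex, and dextran can slightly alter plasma volume and viscosity. Again, both come after the perfusion data are collected, with the skull intact and no tracer on board.

The anaesthetic is present during the scan, though, so what does it do to flow? Depending on the agent, it can dilate or constrict vessels, and it can depress breathing and temperature. Both groups receive the same regimen, with blood gases and temperature held normal, which removes the main sources of spurious difference. The result will describe anaesthetized mice, as is usual for mouse perfusion MRI, and nothing here suggests that the drug study needs something else. Littermates, matched age, balanced sexes and coding cover the other obvious biases.

Are twelve per group enough to inform a later design? The standard error of the difference is the between-animal standard deviation times the square root of two twelfths, or about 0.41 standard deviations. That is ordinary uncertainty for a planning estimate, and it pushes the result in neither direction. The experiment also supplies the variance needed for the calculation, with 22 degrees of freedom.

Yes, I am fairly confident that the measured difference will fairly represent this model's deficit at six months and be suitable for sizing the drug study. The steps most likely to disturb flow all follow its measurement, so go ahead as planned.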